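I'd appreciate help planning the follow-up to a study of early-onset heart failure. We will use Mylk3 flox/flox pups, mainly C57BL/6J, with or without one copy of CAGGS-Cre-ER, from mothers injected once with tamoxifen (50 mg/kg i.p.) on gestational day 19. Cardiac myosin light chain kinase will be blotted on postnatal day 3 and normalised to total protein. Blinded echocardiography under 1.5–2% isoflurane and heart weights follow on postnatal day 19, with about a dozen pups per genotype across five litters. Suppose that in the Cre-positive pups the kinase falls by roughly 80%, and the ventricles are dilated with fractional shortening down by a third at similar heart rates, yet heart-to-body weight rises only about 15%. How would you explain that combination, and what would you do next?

Let's start with what the kinase does. It phosphorylates the ventricular myosin regulatory light chain, helping myosin heads engage actin. If we remove 80%, we expect weaker contraction, more blood left after each beat and, eventually, dilation. Similar heart rates make unequal anaesthetic depth an unlikely explanation.

Now we can sketch the ventricle as a shell, with mass roughly proportional to radius squared times wall thickness. A 15% larger radius with a 13% thinner wall adds only about 15% to the mass. So we can have substantial dilation and poor shortening with little extra muscle. We should still inspect body weight separately, because pups just 13% lighter would give us that whole rise in the ratio. That would mean even less cardiac growth, while leaving the pump failure intact.

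Could activated Cre itself be injuring the heart? Our littermates share the tamoxifen exposure, but they don't control for Cre. Cardiac Cre toxicity is chiefly associated with strong expression and high or repeated dosing, and milder dysfunction is often transient. Here we would need one modest maternal dose to leave shortening down by a third nearly three weeks later. A contribution is possible, but it is a much less likely main cause than losing a kinase that directly supports contraction.

We would therefore read this as primary contractile failure from Mylk3 loss, with dilation and limited compensatory growth. Next we would measure light chain phosphorylation and remaining kinase on days 3 and 19, and add earlier echocardiography to see whether weakness precedes dilation. Wall thickness, heart weight against tibia length, isolated myocyte dimensions and shortening, and sarcomere staining would test our prediction of weak cells that fail to thicken adequately. We can include identically treated Cre-positive pups without floxed alleles to measure any Cre contribution, then restore the kinase in cardiomyocytes to test for rescue.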